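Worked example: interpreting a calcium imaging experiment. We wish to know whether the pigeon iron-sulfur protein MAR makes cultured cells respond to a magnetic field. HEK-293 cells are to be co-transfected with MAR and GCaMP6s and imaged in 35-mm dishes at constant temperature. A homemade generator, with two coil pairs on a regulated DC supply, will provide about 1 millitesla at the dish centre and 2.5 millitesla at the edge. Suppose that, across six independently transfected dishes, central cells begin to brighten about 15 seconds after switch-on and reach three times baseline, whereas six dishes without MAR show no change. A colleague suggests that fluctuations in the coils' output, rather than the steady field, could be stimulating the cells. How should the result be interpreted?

The supply is regulated DC, which matters because only a changing field induces currents in the medium. Even a generous 1% ripple at 100 hertz would induce roughly tens of microvolts per metre near the dish centre, whereas stimulating cells typically takes volts per metre or more. The switch-on transient is also weak and brief. Moreover, the dishes without MAR experience the same fluctuations and stay flat. Coil fluctuations are therefore not a credible explanation.

A threefold rise across six independent dishes, at constant temperature, supports a MAR-dependent calcium response to the applied field of about 1 millitesla. How the protein produces that response remains an open question.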